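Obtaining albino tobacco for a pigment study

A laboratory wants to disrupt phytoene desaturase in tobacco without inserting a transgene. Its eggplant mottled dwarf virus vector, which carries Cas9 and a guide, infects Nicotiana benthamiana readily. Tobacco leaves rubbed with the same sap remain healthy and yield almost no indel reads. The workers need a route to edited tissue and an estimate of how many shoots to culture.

The vector can enter through a graft, and orientation matters most. Source-sink reasoning suggests a tobacco scion, yet a tobacco rootstock gives around three times as much editing, probably through more extensive infection. Support for this is narrow, so both orientations should be tested with any other virus or host.

Under insect-proof containment, a wedge of N. benthamiana is set into decapitated tobacco that retains several leaves and buds. After seven days of healing, two scion leaves are rubbed with fresh infected sap. Tobacco side shoots show symptoms about four weeks later. Their young symptomatic leaves are sampled after another week, and those with the highest proportion of indel reads are cultured without selection.

Regeneration appears to favor uninfected cells, so the edited fraction of plants is about half the leaf value. Leaves at 60% predict roughly 30%, and twelve edited plants then require about 40 shoots before adding a margin. Only some will be complete knockouts. Green shoots must also be genotyped, because they can carry edits in some copies.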